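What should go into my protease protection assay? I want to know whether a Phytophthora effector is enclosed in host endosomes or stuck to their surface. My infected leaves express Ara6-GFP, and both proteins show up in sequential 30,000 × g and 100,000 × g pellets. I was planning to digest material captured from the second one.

Such blots arise because spinning collects mixed vesicles, possibly including the pathogen's, so two proteins can share a pellet without sharing a compartment. Effector associated with Ara6 comes mainly from the 30,000 × g pellet, probably because it holds larger endosomes. Your plan could leave almost nothing to digest.

Resuspend that slower pellet without detergent, capture on anti-GFP beads, and compare untreated, protease-treated and protease-plus-Triton portions. Evidence for this preference is limited, so first capture both pellets from equal tissue and compare total effector and effector per recovered Ara6.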